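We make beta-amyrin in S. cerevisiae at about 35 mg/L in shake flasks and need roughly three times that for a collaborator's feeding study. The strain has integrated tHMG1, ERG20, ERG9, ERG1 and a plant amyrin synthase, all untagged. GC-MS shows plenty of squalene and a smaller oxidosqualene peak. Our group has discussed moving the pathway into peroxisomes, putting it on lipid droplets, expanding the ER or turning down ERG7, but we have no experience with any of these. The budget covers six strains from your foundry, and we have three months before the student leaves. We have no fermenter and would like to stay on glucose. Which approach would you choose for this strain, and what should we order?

I would turn down ERG7 and add more amyrin synthase. Your squalene shows that precursor supply is ample, while the oxidosqualene peak suggests that cyclisation is limiting too. Threefold is plausible, though probably only with combined changes.

With three months, order all six strains in parallel. Give strain 1 two extra codon-optimised synthase copies under strong promoters such as TDH3 and TEF1. In strain 2, replace only the ERG7 promoter with that of HXT1, which supports sterol synthesis early and quietens as glucose runs out. Combine both changes in strain 3, and add another ERG1 to that for strain 4, my best bet. Make strain 5 like 4 with INO2 overexpression to expand the ER. Make strain 6 like 4 but with the native ERG7 promoter, in case repression hurts growth.

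I would skip peroxisomes because glucose represses their proliferation and Erg1 depends on an ER reductase. Droplet targeting is a reasonable second round if oxidosqualene persists, but tagging could cost synthase activity. Start by anchoring the synthase alone, since its substrate partitions into oil and several anchored enzymes may compete for droplet surface. That doesn't always cost yield, so test any combination beside the best single fusion.

Allow about six weeks for construction, two for screening and the rest for production, and confirm the delivery date before ordering. Test three cultures of each beside the parent, using 50 mL of YPD in 250 mL baffled flasks at 30 °C and 220 to 250 rpm, since Erg1 needs oxygen. Sample on days 3, 5 and 7, saponify the cells and extract with hexane and an internal standard. Check that lanosterol separates from your amyrin peak.

If squalene stays high and oxidosqualene disappears, add more ERG1. If oxidosqualene or dioxidosqualene builds up, you need more or better synthase. If you fall just short, try daily glucose additions of about 10 g/L, bearing in mind that these briefly reactivate HXT1.

Ask whether your collaborator needs a concentration or simply a total mass. If it is mass, tripling your culture volume solves the problem, and you can start freezing pellets now.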